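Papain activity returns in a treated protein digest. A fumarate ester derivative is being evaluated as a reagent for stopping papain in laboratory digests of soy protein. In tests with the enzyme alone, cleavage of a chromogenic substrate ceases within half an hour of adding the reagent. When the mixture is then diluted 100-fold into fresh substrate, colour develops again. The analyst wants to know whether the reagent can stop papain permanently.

The contact time may be too short. Mild Michael acceptors can block activity hours before they bond permanently, so a flat trace cannot tell you when to dilute. Repeat after 1 and 12 hours of contact, provided enzyme and reagent last that long. Divide each final rate by that of vehicle-treated papain of the same age. Substantial, unchanged recovery supports reversibility over that period. Recovery that falls towards zero suggests slow irreversible inactivation, which you should check by native mass spectrometry. Twelve hours is a first guess, so extend it if recovery is still dropping.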